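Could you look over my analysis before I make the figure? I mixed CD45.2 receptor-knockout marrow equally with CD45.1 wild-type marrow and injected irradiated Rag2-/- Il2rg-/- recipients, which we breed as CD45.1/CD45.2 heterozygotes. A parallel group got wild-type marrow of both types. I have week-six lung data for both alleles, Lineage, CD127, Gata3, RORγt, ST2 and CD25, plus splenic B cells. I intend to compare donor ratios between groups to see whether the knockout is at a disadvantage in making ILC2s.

Your plan is sound. Attribution becomes difficult when recipients carry the same CD45 type as a donor, because leftover Gata3-high host lung cells can then be counted as that donor's output. Reports of those cells are mixed, so check untransplanted animals should you ever move to such a design. Your recipients express both alleles, whereas each donor expresses one, so you can proceed with the data you have.

1. Gate live singlets and draw the two single-positive donor gates. Host cells are double-positive and fall outside both.
2. Check the splenic B cells to confirm that each mouse engrafted.
3. For each donor, count mature lung ILC2s as Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+ cells.
4. Divide the CD45.2 count by the CD45.1 count within each mouse. Do the same for marker intensities if they interest you.
5. Compare the knockout group's ratios with those of your all-wild-type group. That group is the right baseline because engraftment can favor either marrow even from an equal mix.

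Plot one point per mouse. A clearly lower ratio in the knockout group supports a competitive disadvantage, and even a small population in the CD45.2-only gate can be credited to the knockout marrow.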